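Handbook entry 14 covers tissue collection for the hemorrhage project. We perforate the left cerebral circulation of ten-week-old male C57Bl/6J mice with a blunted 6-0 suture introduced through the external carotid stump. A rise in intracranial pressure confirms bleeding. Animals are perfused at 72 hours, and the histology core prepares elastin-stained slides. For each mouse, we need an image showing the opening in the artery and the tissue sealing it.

**Always harvest from the carotid canal onward.** Although drawings put the hole at the bifurcation, in C57Bl/6 mice it usually seems to be in the proximal intracranial internal carotid. The vessel curves abruptly there, and the suture probably fails to follow.

1. **Start with freshly euthanized practice mice of our strain.** Use the project's suture, since strain and suture size may both shift the site. Published mapping is scant and comes from young females, so our males need checking.
2. **Push about 2 mm beyond resistance and leave the suture inserted.** An empty puncture is nearly invisible. Do not infer position by feel, because the curve itself can resist, and sometimes nothing does.
3. **Expose the skull base.** Open the bone along the sides from the foramen magnum, lift away the calvarium, and loosen the brain with light pressure on the cerebellum. Gentleness preserves the suture's position.
4. **Log the exit point.** Track the suture from the canal, then divide it before removing the brain so that it does not drag through the tissue.
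5. **In experimental mice, cut the artery level with the inner mouth of the canal while watching the blades.** This cut matters most, as the hole may be immediately beside it. Expect a bifurcation-only sample to lose well over half of the lesions.
6. **Finish beyond the bifurcation.** Include a stub of middle cerebral artery and the start of the anterior cerebral artery, because some mice tear further along.
7. **Have the core section from the proximal end.** Accept a breach when sound vessel lies on both sides, which helps distinguish it from dissection damage.
8. **Keep the skull base.** Search its stump whenever the opening is missing or reaches the specimen's edge. After repeated losses, consider decalcifying the bone with the vessel attached, since these margins still lack histological validation.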